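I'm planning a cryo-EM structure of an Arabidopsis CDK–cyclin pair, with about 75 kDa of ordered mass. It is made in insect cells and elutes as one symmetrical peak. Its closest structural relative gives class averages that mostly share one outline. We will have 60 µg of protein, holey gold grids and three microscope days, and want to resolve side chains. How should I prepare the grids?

Start from that relative's repeated outline. A reconstruction needs images from many directions, and you are counting on the molecules to supply them by lying at random.

Particles confined in a thin film often don't. Probably one face adheres to the air–water interface, so that thousands of images repeat the same information. A symmetrical elution peak can't warn you, because it describes behaviour in bulk solution.

If your pair follows its relative, the map will be stretched along the favoured viewing direction, and three days of collection could leave the side chains unreadable. Detergent often takes several times more protein, while tilting thickens the effective ice and restores only some coverage.

Small CDK–cyclin complexes can be severely biased, and a short, lysine-rich peptide added before freezing can make maps near 2.3 Å possible. The evidence comes from one laboratory, so treat it as a trial for your plant proteins. Obtain the established 21-residue additive, which resembles the cyclin B1 amino terminus. Add it on ice at 200 µM to protein at 0.4 mg/mL, and freeze a peptide-free aliquot alongside. Screen at least 500 movies with live 3D refinement, comparing angular distributions and directional resolution with the control. Commit the three days only to a grid with broad coverage and unstreaked density.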